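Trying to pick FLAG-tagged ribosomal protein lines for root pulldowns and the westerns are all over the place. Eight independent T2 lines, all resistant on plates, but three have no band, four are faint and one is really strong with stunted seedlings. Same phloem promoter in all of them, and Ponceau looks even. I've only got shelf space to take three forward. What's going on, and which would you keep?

I'd keep the three best faint lines that grow normally. This spread is typical of independent insertions, and a faint band is expected because phloem is a tiny fraction of the root.

Insertion site and copy number explain most of the variation. The blanks are probably below detection, silenced or truncated, none of which need affect resistance. The stunted line may have too much tagged protein or a disrupted gene, and either could distort your results.

To choose among the four:

1. Count resistance in about 100 T2 seedlings each, favoring 3:1 segregation, which suggests a single locus.
2. Run a small anti-FLAG pulldown from equal root weights alongside wild type. Look for intact 18S and 25S rRNA well above background, which tells you more than band strength.
3. Check by RT-qPCR that a phloem transcript, such as SUC2 for companion cells, is enriched over input and a cortex or root hair marker is depleted.

If space runs out before you can test, choose on segregation and normal roots. Identify homozygotes in T3 and recheck expression, since silencing can appear later.

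If yields are poor, use more roots first, then try the blank lines by pulldown or screen more transformants. Save seed from all eight, as it costs no growing space.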